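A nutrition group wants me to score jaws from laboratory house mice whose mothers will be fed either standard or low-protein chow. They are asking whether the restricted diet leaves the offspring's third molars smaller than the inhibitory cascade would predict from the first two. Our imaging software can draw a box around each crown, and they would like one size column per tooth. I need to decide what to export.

These numbers will come from a box aligned with each crown, whose sides give maximum length and width and whose area is their product. Exporting one column means silently choosing whether width counts. That choice flips the verdict in cotton mice, where third molars are longer than predicted yet smaller than predicted in box area. I can't carry that result over to house mice as a fact, but checking costs me very little.

I'll export both dimensions for every molar and drop any mouse with an incomplete row from both analyses. Then I'll calculate (M3 − 2 × M2 + M1)/M1 per mouse, with M1 the front tooth, using length in one pass and area in the other. Anything below zero is smaller than predicted on that measure. The diet comparison gets run on each score, allowing for shared litters.

Nothing establishes either score as the real size, so a disagreement would belong in the results. The group will receive length and area columns, with the direction spelled out for each measure under each diet.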